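A microbiologist naturally assumes that sediment poisoned with mercuric chloride has stopped respiring. Yet stored vials can go on converting labelled substrate into carbon dioxide, inflating the readings. Why the poison sometimes fails is not known.

Crystallographers place similar trust in refrigeration, but a protein's separated single and paired forms can drift back into a mixture and stop crystallising. The mechanisms differ, yet both samples change while they are supposedly only waiting.

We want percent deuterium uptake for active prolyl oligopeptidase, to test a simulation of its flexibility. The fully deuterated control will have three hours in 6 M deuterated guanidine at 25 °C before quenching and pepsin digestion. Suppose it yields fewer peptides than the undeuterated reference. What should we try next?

Look first at the long hold, since whatever remains reactive has hours to consume the starting material. Guanidine, like the poison, may leave some activity. This enzyme normally accepts only short peptides, but can cut itself here, probably because unfolded molecules feed those still working. Peptides containing proline or alanine can vanish, leaving parts of the simulation untested.

Adjusting the pepsin step cannot repair earlier cuts, and the incubation is needed for exchange. Remake the control in two tubes. Before denaturation, give one an active-site inhibitor, trying a 13-fold molar excess for 30 minutes at 25 °C, and verify inhibition by assay. Give the other solvent alone, since covalent inhibition can conceal the catalytic peptide. If self-cleavage is responsible, the missing peptides should return in the inhibited tube, which then supplies their fully deuterated masses.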